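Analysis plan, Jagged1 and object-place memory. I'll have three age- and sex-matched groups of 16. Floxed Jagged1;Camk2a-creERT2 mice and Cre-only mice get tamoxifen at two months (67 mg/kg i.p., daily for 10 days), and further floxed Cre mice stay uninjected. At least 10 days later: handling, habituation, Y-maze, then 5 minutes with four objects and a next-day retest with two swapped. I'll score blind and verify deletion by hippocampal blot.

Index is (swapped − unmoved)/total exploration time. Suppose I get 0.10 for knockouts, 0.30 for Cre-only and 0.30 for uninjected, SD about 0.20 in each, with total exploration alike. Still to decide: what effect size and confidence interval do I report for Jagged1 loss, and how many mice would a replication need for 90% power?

The primary comparison is knockouts against injected Cre-only mice, since both carry Cre and receive tamoxifen. Any lingering drug effect is shared, and the uninjected group's identical mean argues against one anyway. That group also shows that the floxed allele alone does not explain the deficit, so I'll keep it as a separate supporting control. Similar total exploration makes reduced interest in objects an unlikely explanation.

The difference is 0.10 − 0.30 = −0.20, with a standard error of 0.20 × √(2/16) = 0.071. With 30 degrees of freedom, the critical t is 2.04, giving a margin of 0.144. The observed t is 2.83, with p about 0.008. Dividing the difference by the SD gives a Cohen's d of 1.0 in magnitude.

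For 90% power at a two-sided alpha of 0.05, the normal approximation gives 2 × (1.96 + 1.28)²/d², or about 21 per group, which rises to 23 using the t distribution and rounding up. This assumes the true effect equals my estimate. If it were only 0.15, I would need about 39 per group.

I'll report that Jagged1 loss lowers the index by 0.20 (95% CI 0.06 to 0.34), with d = 1.0 (95% CI roughly 0.3 to 1.7). A replication powered for that effect needs 23 mice per group, making 46 for the main comparison or 69 with the uninjected group.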